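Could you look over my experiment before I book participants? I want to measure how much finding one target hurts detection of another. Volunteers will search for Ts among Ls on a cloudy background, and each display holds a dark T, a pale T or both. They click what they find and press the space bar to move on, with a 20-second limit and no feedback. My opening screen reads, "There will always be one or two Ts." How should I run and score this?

People who know a target is present keep looking until they find one, and then feel free to stop. Your opening screen will therefore raise detection of lone pale Ts while doing little for finding both. Since lone targets supply your baseline, the measured cost will grow, possibly severalfold, though evidence on the size is thin.

Change the screen to "There may be zero, one or two Ts." Remove any spoken guarantee, let the space bar work without a click, and add some empty displays so that nobody is misled.

Make two single-target copies of each two-T display by turning either T into an L, and put the versions in different blocks. For each volunteer, calculate the subsequent search miss effect as P(dark found alone) × P(pale found alone) − P(both found together).

In a pilot, compare total search times for single-target hits and misses, counting timeouts as 20 seconds. If misses crowd the deadline, revisit the wording and interface. Publish your exact instructions, with single-target and dual-target accuracies listed separately.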